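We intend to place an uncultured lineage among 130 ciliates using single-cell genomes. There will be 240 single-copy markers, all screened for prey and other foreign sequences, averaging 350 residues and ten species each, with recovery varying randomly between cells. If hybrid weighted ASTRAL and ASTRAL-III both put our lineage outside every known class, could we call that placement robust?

**Best answer:** Contamination is the first objection to most single-cell trees, but your screening addresses it. My concern is that you are treating agreement as proof where each input holds a mere sliver of the whole. Two methods that ordinarily work well may both lose accuracy at such an extreme, making one a weak check on the other.

Ten species out of 130 is 92% missing. Hybrid weighted ASTRAL, the better of the pair at 20–60% random absence, can already lose that edge at 80%, for reasons nobody has established. Above 90%, ASTRAL-III can itself fall well behind other programs. These figures are rough guides and may not transfer to ciliates, but you could end up proposing a new class for a misplaced member of an old one.

With gaps this extensive and this scattered, run Asteroid and unweighted ASTER alongside ASTRAL-III, using the marker trees as originally estimated. Asteroid tends to be the most accurate of these. Then rerun ASTRAL-III with Asteroid's splits added to its search. A robust placement should survive all of those runs. If any moves your lineage inside a known class, report its position as unresolved.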